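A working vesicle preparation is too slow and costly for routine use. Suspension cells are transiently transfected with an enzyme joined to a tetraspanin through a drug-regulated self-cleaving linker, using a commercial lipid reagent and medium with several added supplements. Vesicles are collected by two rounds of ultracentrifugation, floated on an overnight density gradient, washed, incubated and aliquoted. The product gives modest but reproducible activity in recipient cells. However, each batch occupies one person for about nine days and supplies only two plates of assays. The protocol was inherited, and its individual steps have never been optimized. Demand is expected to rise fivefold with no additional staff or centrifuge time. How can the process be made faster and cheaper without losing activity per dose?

I'd replace both ultracentrifugation rounds and the gradient with tangential flow filtration followed by size exclusion, then make fewer, larger batches. That cuts purification to about a day, frees the centrifuge and often improves recovery, since pelleting loses and aggregates vesicles.

Clarify the harvest, filter at 0.45 µm, concentrate 20 to 50 times on a 300 kDa hollow fiber, and exchange with five to ten volumes of buffer before the column. For a pilot under about 200 mL, 100 kDa centrifugal concentrators will do. Filtration alone may be clean enough for routine assays.

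If the linker is NS3 and one of the supplements is its inhibitor, such as asunaprevir, try dropping both the drug and the final incubation. Uninhibited cleavage appears slow enough to allow loading and release during production, whereas cargo loaded under inhibitor tends to stay tethered, and warming isolated vesicles frees little or no more. You could save time and gain activity. This may not hold for your construct, so compare small cultures with and without drug, each with no incubation and your usual one, by free enzyme per particle on a blot and by activity. For other linkers, compare 0, 2, 6 and 24 hours, and keep the shortest that works.

Next, cut reagent costs in 30 mL cultures. Try linear PEI at 1 µg of DNA per mL and a 3:1 PEI to DNA mass ratio, checking that your medium supports it. Drop the other supplements one at a time, and compare harvests at 48, 72 and 96 hours. If there is no fusogen and the application allows one, test VSV-G at about a tenth of the DNA, since better endosomal escape could reduce the dose enough to cover the extra demand by itself.

Start by splitting one harvest between the old and new purifications, saving a sample at every step to locate losses. Compare dose-response curves, and judge by assay plates supplied per liter and per working day, as particle counts shift with purity. Include a nuclease treatment and an enzyme-only control, because the gradient may have been removing plasmid and free enzyme.

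Once activity matches, scale up five to ten times and freeze single-use aliquots at minus 80°C with trehalose and albumin. If PEI disappoints, keep the lipid, as purification is the main time saving. For lasting demand, a stable inducible producer pool removes transfection altogether.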